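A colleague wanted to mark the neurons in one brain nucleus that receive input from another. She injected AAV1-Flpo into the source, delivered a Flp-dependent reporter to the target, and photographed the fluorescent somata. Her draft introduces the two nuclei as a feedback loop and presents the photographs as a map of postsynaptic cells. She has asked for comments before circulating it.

The photographs alone cannot establish direction, because AAV1 can also enter the returning axons. Nor does the heavier projection necessarily win. In rat external globus pallidus (GPe), AAV1-Flpo at 7 × 10^12 vg/mL appears to activate a striatal reporter chiefly in recipients, despite massive return input. Findings elsewhere are mixed, so she should test her own loop.

She needs a feature that separates the routes. For example, GPe terminals prefer striatal matrix to striosomes, while GPe-projecting somata are equally dense in both.

She should map terminals anterogradely and inject FluoroGold at the source in comparison animals. Within the reporter's spread, she should count somata in adjacent, equal areas of terminal-rich and terminal-poor tissue, then calculate rich/(rich + poor) per animal.

A viral fraction resembling FluoroGold's suggests retrograde uptake. A strong shift toward the terminals justifies "putative recipients," provided a constitutive reporter with the same capsid labels both zones. If both references share a distribution, the comparison says nothing. Proving individual connections requires optogenetic recording.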